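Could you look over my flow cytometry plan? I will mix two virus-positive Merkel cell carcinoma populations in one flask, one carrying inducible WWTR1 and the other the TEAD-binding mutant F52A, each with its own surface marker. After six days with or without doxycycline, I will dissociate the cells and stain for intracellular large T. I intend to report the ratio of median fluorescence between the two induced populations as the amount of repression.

Include a third marked population with inducible GFP in the same vector. Sharing a flask evens out staining, but F52A can still elevate large T while wild-type reduces it, and your ratio would count both changes as repression. Hypothetically, a halving against a 1.5-fold rise reads as threefold.

Within each gate, take log2 of the induced over the uninduced background-corrected median, using a stain well separated from GFP. Subtract the GFP gate's result from the other two and report them individually with two-sided tests. The mutant's rise is documented in few lines, so let its gate tell you the size.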